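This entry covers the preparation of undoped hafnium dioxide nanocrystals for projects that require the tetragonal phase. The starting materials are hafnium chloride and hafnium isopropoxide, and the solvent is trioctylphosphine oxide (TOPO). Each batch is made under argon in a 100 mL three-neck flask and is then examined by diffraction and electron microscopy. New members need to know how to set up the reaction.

1. Premix 2 mmol of each solid in a glovebox and seal them in a transfer vessel, because both are moisture sensitive.
2. Bring 10 g of degassed TOPO alone to 340–390 °C. Warming the precursors gradually with it gives monoclinic rods, probably because crystals nucleate on the way up.
3. Tip in all the powder at once, stirring hard under argon counterflow, to obtain tetragonal dots. Use a hood and shield, since the vapors are flammable and corrosive.
4. Hold the temperature, initially for two hours. Choosing 390 °C keeps the phase and gives slightly smaller particles.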